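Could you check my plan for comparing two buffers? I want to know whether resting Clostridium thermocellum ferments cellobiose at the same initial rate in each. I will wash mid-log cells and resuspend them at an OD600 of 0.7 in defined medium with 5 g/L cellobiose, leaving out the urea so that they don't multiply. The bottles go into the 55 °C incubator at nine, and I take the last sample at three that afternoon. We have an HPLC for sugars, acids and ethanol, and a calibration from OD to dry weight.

Go ahead with the urea-free medium. Withholding nitrogen becomes a problem when this organism has to keep fermenting for more than a day, because activity fades after about 24 hours and can stop with half the sugar unused. A run of that length would call for keeping the urea and limiting sulfur. Yours ends after six hours, well before that stall.

1. Prepare both media without urea or ammonium salts, keeping the usual cysteine and sulfate. Match their pH at 55 °C, then deoxygenate and prewarm them.
2. Split one culture, wash each portion anaerobically in its test medium, and resuspend it at your planned density. Repeat this with at least three independent cultures.
3. Include a bottle without cellobiose for each buffer. It will show how much product comes from the cells' stored glycogen.
4. Sample at the start and then hourly. Read the OD, and promptly filter and chill the liquid for HPLC. If carried-over nitrogen allows a little early growth, use only the samples taken after the OD levels off.
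5. Measure cellobiose, glucose, acetate, ethanol and lactate, and check the final pH.
6. Calculate fermented cellobiose as moles consumed minus half the moles of glucose released. Correct the products for the sugar-free bottle, and divide them by fermented cellobiose to obtain yields.
7. Divide the cellobiose fermented per liter by the dry cell concentration and the elapsed hours to obtain the specific rate. Use longer intervals if hourly changes are too small to measure reliably.
8. Compare the buffers over the same early interval, pairing bottles that came from the same culture, and give the mean difference with its confidence interval.

Report these as initial rates of cells in nitrogen-free medium, and state the temperature and time interval.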